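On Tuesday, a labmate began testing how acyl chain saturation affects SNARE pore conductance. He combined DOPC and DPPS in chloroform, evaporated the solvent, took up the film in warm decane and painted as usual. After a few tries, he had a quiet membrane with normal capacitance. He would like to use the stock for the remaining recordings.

**Review:** Normal capacitance shows thinning but says little about DPPS content. That lipid is poorly soluble in decane, and neither chloroform nor warmth reliably keeps it dissolved. Retreating to DOPS would erase his experimental variable. He should instead suspend the lipids in water (30 mM), blend 5 µL with 1 µL of t-SNARE liposomes, and dry the drop across the aperture for an hour under vacuum. After filling the cup, he should force a little buffer through the blockage, fill the opposite chamber and reseal with a brush wetted in fresh decane. His controls need the same treatment.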